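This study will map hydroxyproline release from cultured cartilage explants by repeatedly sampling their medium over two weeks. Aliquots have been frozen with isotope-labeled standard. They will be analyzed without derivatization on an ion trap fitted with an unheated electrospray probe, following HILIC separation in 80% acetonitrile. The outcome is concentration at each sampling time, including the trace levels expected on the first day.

Ions formed in this spray can divide between [M+H]⁺ and [M+ACN+H]⁺. Higher nebulizing gas and LC flows can extinguish the former even while total signal increases, and declustering may not reverse this. We will therefore record m/z 132 and 173 on-column across both flows. If the adduct dominates under strong drying, we will quantify its skeletal fragments against the labeled adduct. The prospect of a roughly sixfold lower quantification limit rests only on tranexamic acid and one instrument model, so accuracy and precision in spiked medium will determine our final precursor.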